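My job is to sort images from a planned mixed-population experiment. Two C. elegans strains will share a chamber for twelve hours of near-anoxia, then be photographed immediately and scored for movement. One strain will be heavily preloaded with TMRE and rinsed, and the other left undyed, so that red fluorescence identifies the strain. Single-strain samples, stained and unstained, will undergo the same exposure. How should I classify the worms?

Dye loss overnight is the obvious worry, but the single-strain samples will show whether enough remains to tell the groups apart.

I'm also reading total brightness after a stress that creates new stainable material, which can mislead if the light is attributed to one source. Hypoxia produces mitochondrial aggregates that TMRE labels, and these can inflate an estimate of membrane potential. For that purpose I would exclude and count them.

My question, though, is only which worms received dye. Aggregates may well form, but TMRE in an aggregate identifies a stained worm just as well as TMRE in a polarized mitochondrion.

I'll measure whole-worm red intensity, set a cutoff between the single-strain distributions, and apply it to the mixed images, leaving any puncta in.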